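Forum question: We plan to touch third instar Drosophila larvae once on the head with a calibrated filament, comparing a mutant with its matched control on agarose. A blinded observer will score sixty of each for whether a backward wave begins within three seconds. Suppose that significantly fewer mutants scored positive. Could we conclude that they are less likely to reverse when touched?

Best answer: You are using a momentary stimulus to sample a normally scarce behaviour, and that can leave too little to analyse if the measurement requires the response to keep repeating. It is why people measuring backward period and phase tie a dental floss filament around the thorax and leave it on, obtaining bouts of 3–10 waves.

Your score has no requirement for repetition. It is complete as soon as the first wave starts, and a larva that never reverses is a valid observation too. Every animal therefore contributes, however short its response.

So yes, that result would support a lower probability of touch-evoked reversal under your conditions, without locating the defect in sensation or movement. Give the single touch as planned, and report both proportions with confidence intervals.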